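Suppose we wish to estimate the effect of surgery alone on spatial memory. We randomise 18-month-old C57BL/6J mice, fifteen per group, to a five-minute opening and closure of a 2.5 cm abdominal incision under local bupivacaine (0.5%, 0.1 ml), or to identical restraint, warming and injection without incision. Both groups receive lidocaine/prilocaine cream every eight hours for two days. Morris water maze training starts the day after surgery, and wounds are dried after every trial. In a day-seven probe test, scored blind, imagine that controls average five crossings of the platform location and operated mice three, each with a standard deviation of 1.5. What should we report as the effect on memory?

I'll begin with the size of the difference. Operated mice make two fewer crossings, and the standard error is 1.5 times the square root of 2/15, or about 0.55. With 28 degrees of freedom, that gives a 95% interval of about 0.9 to 3.1 fewer crossings.

My main question is whether a sore abdomen could slow swimming, since a mouse that covers less water crosses any given spot less often. If crossings scale roughly with distance, operated mice would have to swim about 40% more slowly to explain the whole drop. That would be a conspicuous disability a week after a five-minute opening and closure, when the wound should be well into healing. Some discomfort during the first training days is plausible, but I would not expect a slowing of that size at the probe. The tracking records will already contain swim speed, so I can report it alongside the crossings.

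I also wonder whether the local anaesthetics or the stress of awake restraint could impair old mice. Both groups receive the same injection, cream and handling, so these would have to act very differently in operated animals to create the gap. Somewhat greater absorption of cream near a wound is possible, but dosing ends five days before the probe and the drugs clear quickly. Pain and inflammation caused by the incision are themselves part of the effect of surgery.

I would report that surgery impaired spatial memory performance on day seven, reducing platform crossings from five to three relative to sham. That is a difference of two crossings (95% confidence interval about 0.9 to 3.1), a 40% reduction, or about 1.3 standard deviations. Because training followed surgery, the deficit may involve learning the location as well as retaining it.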